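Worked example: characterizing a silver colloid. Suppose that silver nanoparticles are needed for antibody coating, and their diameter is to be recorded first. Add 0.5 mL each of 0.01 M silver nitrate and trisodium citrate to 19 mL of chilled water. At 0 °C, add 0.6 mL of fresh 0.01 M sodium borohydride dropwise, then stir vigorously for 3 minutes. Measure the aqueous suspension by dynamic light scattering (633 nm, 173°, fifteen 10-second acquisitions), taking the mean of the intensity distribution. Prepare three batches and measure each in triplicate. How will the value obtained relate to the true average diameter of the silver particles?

Picture one of your particles forming. Borohydride causes a burst of nucleation, leaving a silver core roughly 5–10 nm across. It picks up citrate and diffuses with associated ions and water. Light scattering sizes that whole moving object, adding perhaps 1–3 nm, which is already appreciable at this scale.

As the suspension warms and waits for measurement, leftover borohydride decays and the particle may grow or stick to a neighbour. Citrate should keep most particles apart, but very few exceptions are needed. Scattering rises approximately with the sixth power of diameter, so one 50 nm particle scatters as much as 15,000 particles of 10 nm. At that tiny abundance, the intensity mean becomes about 30 nm while the number average remains 10 nm. Even ordinary spread in core size biases the result upward, and your repeats will reproduce that bias.

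Expect the value to overestimate the average silver diameter, quite possibly severalfold. Record it as an intensity-weighted hydrodynamic diameter, with the polydispersity and time since synthesis. It is a useful baseline for following coating, but for core diameter or the surface area available to antibody, size a few hundred particles by transmission electron microscopy.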